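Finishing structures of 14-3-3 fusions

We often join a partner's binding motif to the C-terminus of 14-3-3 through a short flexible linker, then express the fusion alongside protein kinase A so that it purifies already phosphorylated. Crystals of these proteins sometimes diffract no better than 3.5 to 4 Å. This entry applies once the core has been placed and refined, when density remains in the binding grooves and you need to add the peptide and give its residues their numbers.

Establish the phosphoresidue by counting from the folded domain. The kinase can apparently phosphorylate a linker serine whose arginines lie downstream, and that segment can bind backwards. Copying a known complex would then give the wrong direction and a register about five residues off, with little warning from the map. Evidence for this is limited and its frequency is unknown, so a strong consensus motif is still a fair first hypothesis.

1. List all serines and threonines in the tail and linker. Mark arginines two or three positions away on either side, because a reversed site can resemble a normal one.

2. Calculate maps with the grooves empty to avoid model bias. An isolated pocket peak may be sulfate.

3. Locate the conserved C-terminal tryptophan in all nearby subunits, including symmetry mates, since tails often bind another dimer.

4. Measure from each tryptophan to the bound residue, between alpha carbons. A candidate n positions later reaches roughly 3.5 × n Å at most, and ten positions suffice for normal binding. Long distances eliminate early candidates. Short distances cannot eliminate late ones, because the tether may loop.

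5. Trace the connection, count the residues it holds, and note which end of the groove it enters. Spend most of your effort here, because a continuous path too short for the intended site points to the linker.

6. Build every feasible candidate in both directions and refine identically, so that the comparison is fair. Judge omit density, connectivity, geometry and bulky side chains groove by groove, as occupants can differ.

7. Determine phosphate number and location by mass spectrometry. This shows what is modified without proving what is bound. For a stronger test, change linker serines to glycine or alanine and see whether the density changes.

8. If the models remain tied, deposit only the supported backbone and phosphate, and state the ambiguity.

9. Keep serine and threonine out of future linkers, so that they offer no competing site.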